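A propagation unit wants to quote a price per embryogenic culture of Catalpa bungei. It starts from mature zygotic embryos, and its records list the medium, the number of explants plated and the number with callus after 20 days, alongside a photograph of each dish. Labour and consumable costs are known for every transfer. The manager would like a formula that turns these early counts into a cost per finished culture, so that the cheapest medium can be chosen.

Begin with N explants. Fractions g, y and b form green, yellow and brown callus, so the recorded count is N(g + y + b). Brown callus dies, and yellow has uncertain value. Green, compact callus is the known route to embryogenic tissue, so recount the photographs to obtain g.

Conventional 2,4-D with little cytokinin feeds b while leaving g near zero. MS with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA), in darkness, puts g a little above one half.

Next, a fraction p, just under half, turns yellow-green in the light on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Of these, a fraction q, roughly a sixth, becomes embryogenic after returning to MS, at 1.5 strength with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.

Each stage receives only the previous stage's successes, so undivided callus yields Ngpq cultures, or about N/25. For total spending C, unit cost is C/(Ngpq). As g approaches zero, cost grows without limit, however plentiful the callus.

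These fractions may vary with genotype, so measure them locally before quoting.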